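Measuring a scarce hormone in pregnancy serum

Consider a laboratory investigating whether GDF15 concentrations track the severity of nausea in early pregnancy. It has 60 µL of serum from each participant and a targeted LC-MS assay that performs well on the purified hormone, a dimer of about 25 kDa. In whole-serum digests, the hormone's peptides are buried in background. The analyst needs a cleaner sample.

Add 60 µL of pure water and 180 µL of acetonitrile to the serum, then sonicate, centrifuge and retain the supernatant. At this 60% solvent fraction, abundant proteins precipitate while small ones can remain soluble. The diluent is critical, because buffer salts drive small targets into the pellet at lower percentages. A milder 50% leaves more albumin behind. Urea may do likewise, and acetonitrile already provides partial denaturation. Since the salt effect is not well quantified, confirm the separation with a stained gel and a GDF15 immunoblot of both fractions.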